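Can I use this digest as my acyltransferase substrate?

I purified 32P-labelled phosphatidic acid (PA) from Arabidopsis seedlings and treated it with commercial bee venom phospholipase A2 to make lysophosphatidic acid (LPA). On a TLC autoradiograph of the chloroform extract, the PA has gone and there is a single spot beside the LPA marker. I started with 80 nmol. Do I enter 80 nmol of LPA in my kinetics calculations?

Most people would equate PA lost with LPA gained, but that can overestimate your substrate. Bee venom phospholipase preparations can carry phosphatase activity that turns LPA into monoacylglycerol. This unlabelled lipid stays in the chloroform while the radioactive phosphate enters the water, so your film still looks clean.

Re-extract the aqueous phase with butanol to remove LPA, then count the remaining phosphate. Subtract a no-enzyme control and divide by input counts to get the fraction dephosphorylated. Check for monoacylglycerol on a stained neutral-lipid plate, and base your kinetics on a phosphate assay of the recovered LPA.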